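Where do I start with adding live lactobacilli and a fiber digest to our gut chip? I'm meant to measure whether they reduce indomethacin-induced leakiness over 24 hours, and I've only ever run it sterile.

Start with a 24-hour pilot of bacteria and digest without indomethacin, because your main new problem is overgrowth acidifying the channel. Beforehand, grow the strain in your apical medium with and without digest, measuring pH and CFU, and clear the work with whoever oversees biosafety and shares the equipment.

Remove antibiotics from both channels at least 24 hours ahead. Wash a fresh culture, resuspend it at about 10 million CFU/mL in apical medium and load the luminal channel. Pause flow for about an hour for attachment, then resume your usual rate, often 30 to 60 µL per hour. Keep bacteria out of the inlet reservoir, where they would multiply unchecked. If the barrier weakens, increase flow or cut the inoculum tenfold. Effluent below about pH 6.5 calls for a viability check, but acidity alone does not rule out a dose.

Begin with the digest at around 5 to 10% by volume, spun, filtered and adjusted for pH and osmolality. Use a blank digest made without fiber as its control, since residual bile salts and enzymes can cause leakiness themselves.

Meanwhile, titrate indomethacin on sterile chips, trying 100, 250 and 500 µM with matched DMSO at no more than 0.5%. Aim for a two- to threefold rise in permeability without cell detachment. Keep serum constant because albumin binds the drug, and allow for absorption if your chips are PDMS. If chips are scarce, narrow the doses on inserts first.

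For the real experiment, compare vehicle, indomethacin alone, and indomethacin with bacteria, digest or both, using at least three chips each and repeating on separate days. Pretreat for about four hours, then perfuse 4 kDa fluorescent dextran with the drug and collect both outlets at baseline, 6 and 24 hours. Fluorescein dims in acid, which can mimic protection, so dilute samples in buffer or use TRITC-dextran. Plate both outlets to confirm viable bacteria and catch any crossing over. If the combination shows no benefit, try 10⁵ and 10⁶ CFU/mL with indomethacin present. A well-tolerated inoculum can still be too heavy to protect in static culture, though this may not hold under flow. If live cultures remain unmanageable, perfuse neutralized, filtered supernatant from bacteria grown on the digest.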